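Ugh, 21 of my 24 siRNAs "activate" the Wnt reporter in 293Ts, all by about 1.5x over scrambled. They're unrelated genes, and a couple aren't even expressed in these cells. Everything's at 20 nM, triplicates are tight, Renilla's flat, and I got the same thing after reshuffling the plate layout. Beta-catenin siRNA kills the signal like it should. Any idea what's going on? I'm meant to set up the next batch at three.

Your scrambled siRNA is probably the odd one out. If it lowers the reporter by a third through an off-target effect, everything inert will read as 1.5x, including siRNAs against unexpressed genes.

For three o'clock:

1. Add lipid-only and untransfected wells (both still getting reporter), plus one or two different non-targeting siRNAs if you have them. Keep the old scrambled and beta-catenin controls.
2. Carry over the siRNAs against unexpressed genes, since they're negative controls you already own.
3. If there's room, run scrambled at 5, 10 and 20 nM. Suppression that grows with dose would support the diagnosis. Keep everything else at 20 nM so the batches stay comparable.

If scrambled alone sits low, retire it and normalise to the other negatives. If it matches lipid-only and the independent controls while the library siRNAs stay high, look for a difference in supplier, chemistry, buffer or actual stock concentration, and use a control matched to the library.

You probably don't need to repeat the first batch. Renormalise it to the median of the 24, provided the unexpressed genes sit near that value. Then look again at the three that didn't "activate". If they were level with scrambled, they're really down by about a third and could be your actual hits, so retest them with independent siRNAs.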